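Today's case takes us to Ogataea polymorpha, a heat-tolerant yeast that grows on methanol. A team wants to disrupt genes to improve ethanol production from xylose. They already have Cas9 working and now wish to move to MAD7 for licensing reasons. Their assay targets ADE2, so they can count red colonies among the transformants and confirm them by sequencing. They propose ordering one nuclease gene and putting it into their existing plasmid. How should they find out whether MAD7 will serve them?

One construct could easily give them a false no. In another methanol-using yeast, Komagataella phaffii, the SV40 nuclear localization signal that suits Cas9 usually leaves MAD7 almost idle. The signal from that yeast's Set7 protein can turn the same gene into a useful editor. Yet even with Set7, one human codon optimization may edit several times as often as another. So what you must select is a pair: an exact coding sequence and a signal.

Will the same pair win in Ogataea? We do not know. The evidence is thin beyond one host and vector, so here is how you check.

First, gather several coding sequences. Include a human version validated with Set7, copied exactly, another human version, and the developer's E. coli version. Tell the vendor to alter nothing. Do not assume host codons are best, since in K. phaffii they can reduce transformant numbers and fail with Set7.

Second, build each gene in two forms, one with Set7 and one with SV40. Remove the gene's stop codon, add a single signal in frame, and then add a stop. You need both forms because the better signal can change with the gene.

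Third, hold the promoter, guide and scaffold constant. The developer's E. coli scaffold is a reasonable start and a lesser concern.

Fourth, transform alongside empty vector. Score 40–70 random colonies per pair, and sequence several red ones. A shortage of transformants suggests toxicity. If editing is poor, question the pair as well as the guide.

Finally, take the winner to the real targets with several guides apiece, because an easy marker can flatter a nuclease. Measure the edited fraction p, and size the screen using 1 − (1 − p)^n, the chance of at least one mutant among n colonies. If half are edited, five colonies give you about 97%.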